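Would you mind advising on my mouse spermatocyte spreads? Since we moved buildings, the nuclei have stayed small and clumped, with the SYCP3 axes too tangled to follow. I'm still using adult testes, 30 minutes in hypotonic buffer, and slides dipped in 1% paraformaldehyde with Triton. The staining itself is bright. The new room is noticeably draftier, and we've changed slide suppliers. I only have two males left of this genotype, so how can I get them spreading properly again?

Your slides are most likely drying too fast in the draft, before the nuclei can spread. Keep them level in a closed box lined with wet towels for at least two hours, away from vents, then crack the lid for 30 minutes before drying fully.

If that isn't enough, check these in order:

1. The new glass may wet poorly. Fixative should form a continuous film, so if it beads, clean the slides with acid ethanol or borrow the old brand.
2. The water or pH meter may have changed with the move. Recalibrate, then make fresh hypotonic buffer at pH 8.2 and 1% paraformaldehyde at pH 9.2 with 0.15% Triton.
3. The suspension may be too dense. Disperse a few tubules thoroughly in 40 µl of 100 mM sucrose, remove the debris, and use 20 µl per slide, diluting twofold if clumps persist.

One wild-type male can settle this in a day. Using fresh solutions, compare old and new slides, each in the humid box and under your current conditions, and check with DAPI. If all four stay compact, try 45 and 60 minutes in hypotonic buffer.

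Save your two males until the control gives traceable SYCP3 axes. Then use one at a time, make as many slides as you can, and store the extras at −80°C.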